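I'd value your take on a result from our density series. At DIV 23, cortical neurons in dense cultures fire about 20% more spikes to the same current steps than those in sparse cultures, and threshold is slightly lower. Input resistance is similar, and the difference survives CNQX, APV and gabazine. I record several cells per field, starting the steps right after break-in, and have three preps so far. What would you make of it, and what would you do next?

I'd first rule out an effect of patching. Approaching and sealing can mechanically trigger a calcium wave that leaves responding neighbors more excitable for minutes, without changing input resistance. It spreads despite synaptic blockers, apparently through gap junctions, so dense cultures might be affected more.

It could still be a modest intrinsic difference. The blockers argue against ongoing fast synaptic drive, and a lower threshold would fit altered sodium or Kv1 currents, perhaps because dense cultures mature faster. However, cells sharing a field and prep aren't independent, so your n is closer to three.

I'd proceed in this order:

1. Plot the dense versus sparse difference for each prep. It should appear in all three.
2. Check recording order and time since the previous approach. See whether the effect holds using only the first cell per field, though its own seal may have affected it.
3. Compare resting potential, capacitance and bridge balance, since a few millivolts of baseline difference or bridge error could explain the spike count or threshold, respectively.
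4. Repeat in three more preps, interleaving densities, with one cell per field and minimal approach pressure. Wait ten minutes after sealing, then step from −65 mV in blockers. Analyze with coverslip nested within prep.

If it holds, compare rheobase, spike upstroke and adaptation to narrow down the conductance. Then grow sparse coverslips alongside a dense feeder layer, where a rescue would point to secreted support.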